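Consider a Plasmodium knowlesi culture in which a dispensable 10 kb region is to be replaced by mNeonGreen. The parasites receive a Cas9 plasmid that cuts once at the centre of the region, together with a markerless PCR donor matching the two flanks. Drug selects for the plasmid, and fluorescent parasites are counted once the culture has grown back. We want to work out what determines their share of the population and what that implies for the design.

Lacking canonical end joining, cut parasites generally repair from the donor or die. If R repair and E escape cutting, equal growth gives an edited fraction p = R/(R + E).

Assuming that p falls in proportion to repair ignores the shrinking denominator. Quartering R from 4E to E only lowers p from 0.8 to 0.5.

This probably explains why distance is tolerated. At 5 kb, expect roughly one-seventh edited with 400 bp arms and half with 800 bp. Therefore use at least 800 bp before adding guides. Evidence is limited, so measure p after recovery.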